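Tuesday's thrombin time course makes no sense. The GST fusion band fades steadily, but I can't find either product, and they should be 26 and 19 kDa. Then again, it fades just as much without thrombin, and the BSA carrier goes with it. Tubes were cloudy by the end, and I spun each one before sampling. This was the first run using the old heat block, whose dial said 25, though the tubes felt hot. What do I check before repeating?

Check the block's real temperature with a thermometer in a tube of water. It probably ran hot enough to precipitate your proteins, which you then spun out. Tubes at 25 °C shouldn't feel hot, and losing both BSA and fusion without thrombin fits that.

If you kept the pellets, boil them in SDS sample buffer and run them. Full-length fusion and BSA there would confirm precipitation. Should the block read true, incubate the mixture without thrombin on the bench, and check the buffer's pH and salt if it still clouds.

Repeat with fresh fusion and thrombin at a measured 22 to 25 °C, sampling at 0, 1, 2, 4 and 16 hours. Keep the no-thrombin control, and take each sample before spinning so that insoluble products still reach the gel.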